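Add something to an experiment and you add all of it, including the properties you weren't thinking about. Put live yeast on a sheet of gut cells and its electrical resistance climbs for hours, as though the cells had drawn tighter together. The sheet may actually be starting to leak. Possibly the yeast themselves obstruct the current.

Or vaccinate a mouse using a viral carrier, and watch the variety of its T-cell receptors shrink. That looks like a response to the vaccine's antigen, but an empty carrier can do as much, perhaps through its own proteins or manufacturing residues. Both times, a before-and-after comparison flatters the interesting explanation.

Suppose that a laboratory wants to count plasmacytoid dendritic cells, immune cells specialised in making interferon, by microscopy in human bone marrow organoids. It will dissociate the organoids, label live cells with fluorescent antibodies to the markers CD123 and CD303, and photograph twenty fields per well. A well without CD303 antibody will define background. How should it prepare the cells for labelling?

That background well is the yeast-free sheet or the unvaccinated mouse. An antibody has a stem, called Fc, as well as target-binding tips, and cells that catch the stem glow too. The census would run high.

In cultures grown from CD34+ blood progenitors, cells with middling CD123 can acquire most of their CD303 staining nonspecifically, probably through the stem receptor CD64, even after a conventional blocking reagent. There, unlike the yeast effect, the interference can be almost entirely removed: ordinary human antibody (IgG) plus a commercial Fc blocker suppresses it and spares CD123-high cells.

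Organoids need their own check. Compare unblocked cells with cells given both reagents, initially 2.5 µL each in 50 µL, for 15 minutes at room temperature, then label without washing. False staining should fade. Count CD123-high cells that keep CD303, and accept any persistently stained intermediate population only after checking its CD303 messenger RNA.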